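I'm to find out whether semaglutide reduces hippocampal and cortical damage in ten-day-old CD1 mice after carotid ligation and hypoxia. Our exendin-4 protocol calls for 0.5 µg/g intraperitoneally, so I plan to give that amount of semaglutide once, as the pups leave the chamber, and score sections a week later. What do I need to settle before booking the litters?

I need to change that dose. Semaglutide makes these pups hypoglycaemic within 30 minutes, and they are still low the next day. At 0.5 µg/g I should expect no improvement in scores and extra deaths, possibly from the low glucose. I could end up discarding a useful drug.

One intraperitoneal injection of 0.25 µg/g with 2 mg/g oral glucose prevents the hypoglycaemia and protects about as well as exendin-4. I'll give both immediately after hypoxia, give injured controls vehicle plus glucose, and read blood glucose at 30 minutes, 2 hours and 24 hours.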